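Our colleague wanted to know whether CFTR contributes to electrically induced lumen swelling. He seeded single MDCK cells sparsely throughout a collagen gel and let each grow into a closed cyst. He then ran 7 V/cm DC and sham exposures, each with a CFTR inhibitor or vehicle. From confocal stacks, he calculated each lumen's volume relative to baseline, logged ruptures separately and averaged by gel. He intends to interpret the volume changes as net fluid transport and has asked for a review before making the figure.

His analysis is sound. The concern worth considering in a DC experiment is electrotaxis of a monolayer around the lumen. When a dome belongs to such a sheet, collective movement can turn inflation into deflation, probably by disrupting the rim. Transport can then be judged only after partially inhibiting PI3K to halt the sheet and confirming that each dome's neighborhood is stationary.

Here, sparse seeding throughout collagen produced self-contained cysts with no adjoining monolayer. That source of error is absent, and a migration inhibitor would merely complicate the CFTR comparison.

He should proceed by calculating field minus sham for the vehicle gels, and then field minus sham for the inhibitor gels, using normalized volume at the same time point. The figure should show both differences with their uncertainty across independent gels, along with the rupture counts. A positive vehicle difference indicates field-driven filling, and a clearly smaller difference under the inhibitor supports a contribution from CFTR. Any remaining swelling could reflect incomplete inhibition or other transport routes.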